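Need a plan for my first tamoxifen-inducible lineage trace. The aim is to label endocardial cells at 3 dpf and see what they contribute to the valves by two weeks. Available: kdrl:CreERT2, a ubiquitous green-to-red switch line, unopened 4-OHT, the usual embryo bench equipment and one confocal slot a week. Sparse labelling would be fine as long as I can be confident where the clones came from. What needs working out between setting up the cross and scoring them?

I'd start with a pilot to establish leakiness, a sparse dose and each clone's starting position. Because kdrl also labels vascular endothelium, confidence about origin depends on imaging each heart early and following that fish individually.

- Check that your switch line is expressed in valve cells at two weeks, since ubiquitous promoters can be patchy. Cross single-insertion carriers and sort for green fluorescence and the Cre marker, or genotype afterwards.
- Dissolve 4-OHT at 10 mM in ethanol and store single-use aliquots in the dark at -20°C or colder. Heating an aliquot at 65°C for ten minutes before use helps restore activity lost in storage.
- At 3 dpf, try 0.5, 2 and 5 µM for four hours in the dark, with about twenty larvae each. Rinse three times and move them to fresh dishes. Include 10 µM overnight as a positive control.
- Keep vehicle-treated double transgenics through to 14 dpf. Red valve cells in these reveal leak, which must be much rarer than your induced labelling.
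- Time the cross so that your slots fall at 5 and 12 dpf, or at 7 and 14. I'd take the earlier pair, as red signal should be visible with less time for migration, and fix at 14 dpf for a later slot.
- Choose the dose giving one to three well-separated red cells or small clusters per heart. Record their positions and any nearby vascular label, briefly slowing the heart with tricaine.
- House imaged fish individually and feed from 5 dpf, with approval covering those stages. Aim for twenty to thirty scorable hearts across several clutches, raising extra for losses.

Score fixed, dissected hearts with a nuclear stain, recording valve, cell number and surface or interstitial position. Call a patch a clone only when the early image supports a single founder.

Atrioventricular cells have already begun moving inward by 3 dpf, so add a pulse at around 1.5 dpf if you want to label them beforehand.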